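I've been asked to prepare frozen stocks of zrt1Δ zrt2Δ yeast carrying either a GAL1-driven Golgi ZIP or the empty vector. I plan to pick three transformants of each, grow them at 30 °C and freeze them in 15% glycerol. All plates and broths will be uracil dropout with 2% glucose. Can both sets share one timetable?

A protein that shifts metal between compartments could upset a shared schedule, since both the emptied pool and the filled one can limit growth. An induced ER/Golgi ZIP can slow even this uptake mutant, apparently by oversupplying the cytosol with zinc. Faced with that, I would look for rescue by the permeant chelator TPEN, which is easier to interpret than further damage from added zinc.

But the protein has to be made before it can move anything. These cells will be on glucose throughout, and glucose strongly represses GAL1. I have no reason to allow the ZIP cultures extra time or to alter their medium. I'll inoculate all six together, grow them as usual for this host, and freeze them on the same day, with no chelator.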